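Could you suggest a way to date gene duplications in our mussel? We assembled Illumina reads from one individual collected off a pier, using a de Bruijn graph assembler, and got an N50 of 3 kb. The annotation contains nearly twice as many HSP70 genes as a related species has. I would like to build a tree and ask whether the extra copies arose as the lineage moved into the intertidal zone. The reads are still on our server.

Map your reads back to the assembly first, because depth and heterozygosity will indicate whether those copies are separate loci. Remove duplicates, call variants, and calculate SNPs per base, both overall and across the HSP70 regions. Compare these with the heterozygosity and coverage expected from the raw k-mer spectrum, which also gives haploid size.

Copies with roughly half depth and hardly any SNPs are probably alleles, which a tree would present as young duplications. Above roughly 1% heterozygosity, a shattered assembly can gain about half its proper length while omitting real genes. That figure is poorly established across species, so check your own total.

If the signs appear, reassemble at several closely spaced settings, since a tiny change can restore contiguity. Select a contiguous version that agrees with the spectrum. Match the HSP70 regions to it at 98% identity, counting each reference base once. Extra length with reduced depth and heterozygosity points to false copies. Search again at about 80% for merged paralogs, which show the opposite pattern. Date only the duplications that survive.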